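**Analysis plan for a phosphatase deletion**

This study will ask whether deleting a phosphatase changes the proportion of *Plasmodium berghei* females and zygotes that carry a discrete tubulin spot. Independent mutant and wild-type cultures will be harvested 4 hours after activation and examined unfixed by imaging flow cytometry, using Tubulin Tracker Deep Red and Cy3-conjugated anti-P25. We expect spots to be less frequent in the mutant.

Both lines will be stained directly and in parallel, with tracker at 1:2000 and the antibody for 45 minutes at room temperature. Poor dye entry becomes a concern in mature 24-hour ookinetes, where the membrane can make existing microtubules appear absent. Work at that stage normally includes brief lysophosphatidylcholine treatment, checked against an untreated aliquot because experience differs between labs. Our harvest is at 4 hours, when the dye reaches the spot in intact cells, so that step is unnecessary.

Samples will be resuspended in calcium- and magnesium-free Dulbecco's PBS and filtered through 40 µm mesh. Focused single cells will be selected on P25 independently of tubulin fluorescence, keeping spotless cells in the denominator. One spot definition will be applied to all files with genotype concealed.

The primary outcome will be the percentage of P25-positive cells with a spot, and each independent culture will count as one replicate. An apparent defect will be confirmed by fixed-cell immunofluorescence. We will proceed without permeabilization and report the difference between lines with its confidence interval.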